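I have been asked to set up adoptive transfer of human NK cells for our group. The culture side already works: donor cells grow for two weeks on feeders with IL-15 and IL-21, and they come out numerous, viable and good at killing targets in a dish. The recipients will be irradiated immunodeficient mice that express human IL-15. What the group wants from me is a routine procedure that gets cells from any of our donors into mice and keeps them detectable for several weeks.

A procedure written in a hurry would keep cytokines on the cells until harvest, and so would inject them fully activated. Such cells can cause weight loss within 24 to 48 hours, along with a rise in plasma human IFN-γ. The loss usually passes, but irradiation worsens it and some donors make it drastic. A final wash leaves the cells activated, and removing T cells only addresses later graft-versus-host disease. I need to let the cells quiet down in culture, then rely on the host's IL-15 to sustain them.

1. I will use a first expansion of about fourteen days, since thawed, re-expanded cells engraft less well. I will grow extra to cover losses.
2. Four days ahead of transfer, I will irradiate, starting at 0.9 Gy for NOG-IL-15 mice. NSG-IL-15 mice can take 1.5 Gy but support fewer circulating NK cells.
3. The essential step comes 48 hours before transfer. I will wash the cells and replate them at about one million per mL in RPMI with 10% serum and no cytokines. Any later feed must also be cytokine-free.
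4. I will stain samples from both ends of this rest. I want lower CD69 with unchanged viability, CD16, NKp46 and NKG2D.
5. I will wash again and give ten million cells in one intravenous dose, weighing the mice beforehand and daily under our humane endpoints.

Support for resting comes from a single laboratory, and neither its best length nor its reliability across donors is known. Each donor therefore gets a pilot in irradiated mice. Passing means steady weight, little or no plasma human IFN-γ, and human CD45⁺CD56⁺ cells at about three weeks. If activation or weight loss persists, I will extend the rest to four days or change donors. I will also mark the procedure as intended for hosts with human cytokine support.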